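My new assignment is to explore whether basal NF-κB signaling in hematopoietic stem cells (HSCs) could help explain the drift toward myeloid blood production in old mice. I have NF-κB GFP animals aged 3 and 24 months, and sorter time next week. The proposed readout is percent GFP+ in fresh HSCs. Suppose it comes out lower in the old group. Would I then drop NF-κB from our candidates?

I shouldn't drop it for that. In one NF-κB GFP line, old HSCs are less frequently green, even though endogenous readouts, taken separately, point to increased basal signaling. My percentage would only tell me what share of the gate is bright enough to score.

Why would it go down? Perhaps low, persistent signaling stays under the threshold while the most activated old HSCs differentiate and leave the gate. Or perhaps the old gate fills with cells that express the reporter badly, through silencing for instance. Both are only possibilities, and my choice of readout doesn't depend on settling them.

My priority is fresh cells. I'll measure Il6 mRNA and surface IL-6R and TLR4 in HSCs, and phospho-p65 across the stem and progenitor (LSK) compartment. I need the whole picture, since NF-κB isn't the only thing controlling Il6 or those receptors, and old LSK cells are a different mixture from young ones.

Next I'll check our own mice. While sorting total HSCs from untreated animals of both ages, I'll write down percent GFP+, then run several NF-κB targets, Il6 included, on those very cells. If the trends oppose each other, I can't use the percentage by itself.

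For inducibility, I'll split LSK cells and culture them for eight hours, one half with 200 ng/ml LPS plus 1 µg/ml Pam3CSK4 and one without. A strong response won't exclude HSC-only silencing, because progenitors could mask it.

For colony potential, I'll seed methylcellulose with 500 GFP+ or GFP− HSCs per age, transfer 5,000 cells to new plates on day twelve, and score those twelve days later. Weak replating by green cells won't tell me that they exit the gate inside a mouse.

I'll decide whether NF-κB stays on our list for the myeloid shift from the endogenous measurements, so the primers and antibodies get ordered today.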